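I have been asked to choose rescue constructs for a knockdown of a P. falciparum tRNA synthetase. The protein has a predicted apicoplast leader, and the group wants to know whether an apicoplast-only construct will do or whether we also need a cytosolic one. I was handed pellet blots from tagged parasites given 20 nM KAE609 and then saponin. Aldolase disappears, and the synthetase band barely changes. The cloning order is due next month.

My choice depends on whether there is a cytosolic pool, and these blots could have missed one. Aldolase only tells me that aldolase got out. Another cytosolic enzyme can be partly retained at 100 nM and need 1 µM to clear. If I trust 20 nM, I might omit a necessary construct and then misread a failed rescue.

I will redo the extraction before ordering.

1. I will synchronize to 30–34 h in normal-sodium medium, since rings and low-sodium-adapted parasites cannot be relied on to become saponin-sensitive.
2. I will test that our saponin frees aldolase with drug and leaves it in place without.
3. I will give aliquots of about ten million infected cells vehicle, 100 nM or 1 µM KAE609 for 2 h. The 1 µM sample decides the matter.
4. I will add saponin straight in to 0.05%, wash twice with PBS, dissolve in 2% SDS and load equal parasite equivalents.
5. I will probe for the tag, aldolase, EXP2 and a soluble apicoplast protein, because EXP2 cannot tell me whether that organelle is intact. Should aldolase linger, I will revisit stage and saponin before touching the dose.
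6. I will calculate retention as (tag/EXP2 with drug) ÷ (tag/EXP2 with vehicle). If it is still declining, I will add doses to find where it levels off.

Support for 1 µM comes from a single enzyme's isoforms, so I would like a leaderless synthetase control, which must vanish entirely.

Reproducible loss with the apicoplast marker retained would argue for ordering both constructs. Full retention with a cleared leaderless control would favor the apicoplast construct alone, although a tiny cytosolic pool could escape detection. Either way, I need imaging with an apicoplast marker, because a pellet band cannot name its organelle.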